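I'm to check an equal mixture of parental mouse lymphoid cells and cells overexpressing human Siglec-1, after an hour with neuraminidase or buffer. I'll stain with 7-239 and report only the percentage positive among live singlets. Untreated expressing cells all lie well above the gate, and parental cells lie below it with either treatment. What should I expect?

I have one antibody and two differently modified surfaces. Covered sites go uncounted, as when clumped proteins seem to lack their lipid anchor, probably because it is tucked inside. Here the cell's own sialic acids partly hide Siglec-1 from 7-239, so neuraminidase brightens staining without implying more receptor. To compare amounts I would want the much less affected 7D2.

But to distort a percentage, masking has to carry cells across the gate. My expressing cells already clear it when most masked, and making them brighter cannot count them twice. The parental cells stay negative either way.

I expect about half the cells to be positive in both samples, with the positive peak further right after enzyme. I'll use 7-239 alone, keep the usual gate and report the percentages.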